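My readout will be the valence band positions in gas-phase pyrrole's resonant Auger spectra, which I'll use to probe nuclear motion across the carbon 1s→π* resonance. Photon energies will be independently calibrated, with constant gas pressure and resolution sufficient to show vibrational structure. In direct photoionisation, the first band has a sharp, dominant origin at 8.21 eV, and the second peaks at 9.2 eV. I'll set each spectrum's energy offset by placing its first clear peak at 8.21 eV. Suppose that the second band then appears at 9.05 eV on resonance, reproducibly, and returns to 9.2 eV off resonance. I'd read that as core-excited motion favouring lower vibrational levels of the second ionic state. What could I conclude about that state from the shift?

The mechanism is plausible, since nuclei can move during the few femtoseconds that a carbon core hole lives, changing which ionic vibrational levels are populated. Let's see whether anything else could give you 0.15 eV. Photon energy errors and analyser drift move both bands together, so alignment removes them, and constant pressure limits changes in scattering. The ionic levels themselves cannot move with photon energy.

But that alignment does more than remove drift. It transfers any change in the first band to everything else, so what you've really measured is a separation shrinking from 0.99 to 0.84 eV. Can we trust the first peak to stay put? Its origin dominates in direct ionisation, but on resonance that state is also reached through the core-excited state. The same motion that you invoke for the second band could weaken this origin and make a vibrationally excited peak the first clear one.

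Would the size fit? Exciting into π* changes the ring bond lengths, and ring stretching quanta are roughly 0.13 to 0.18 eV. If your first clear peak really lay at 8.36 eV and you labelled it 8.21, an unchanged second band would appear at 9.05. That matches both size and sign. It would also be reproducible and vanish off resonance. Good resolution helps only if the origin remains strong enough to recognise.

So the second band might have moved down, your reference peak might have moved up, or both might have changed. The shift alone would establish nothing specific about the second state's vibrational populations.

I'd drop the peak alignment and obtain binding energies from your calibrated photon energies, fixing the electron energy scale with a line from admixed argon. If the second band's intensity still moves towards its lower levels on that scale, your interpretation has support.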